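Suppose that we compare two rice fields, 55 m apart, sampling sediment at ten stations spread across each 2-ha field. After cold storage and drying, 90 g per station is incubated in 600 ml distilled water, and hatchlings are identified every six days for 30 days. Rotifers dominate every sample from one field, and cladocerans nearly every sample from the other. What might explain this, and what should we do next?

Let's begin with what we are measuring, which is the part of each field's dormant egg bank that survives storage and hatches in our vessels. Could the handling manufacture the contrast? Cold and drying favour resistant eggs, but rice-field rotifers and cladocerans both routinely survive dry seasons. Distilled water could stress hatchlings, but 90 g of sediment in 600 ml will release salts and buffering material. These steps may alter yields, yet they are shared by both fields, so opposite outcomes still require a difference in the sediments.

The six-day interval deserves a thought too. Rotifers can reproduce between checks, and cladocerans can suppress them, so our counts may exaggerate dominance. But for that to go one way in one field and the other way next door, station after station, we again need different starting material. We should simply avoid treating the counts as exact egg numbers.

Could stations resemble each other just because they are close? A 2-ha field is roughly 140 m across if square, while the gap is only 55 m. Some stations in different fields are therefore probably closer than some within the same field. Distance alone should give us patches or a gradual transition, whereas our change follows the boundary. That makes proximity a poor explanation, although for identifying a cause we still have only two fields.

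The likeliest reading is a real difference in viable egg banks, built up by each field's history. Flooding duration, water source, pesticides, fertilizer or fish could be responsible, with insecticides or fish predation, for example, removing cladocerans and favouring rotifers. Next we should obtain management records, measure sediment chemistry, and count and hatch isolated eggs in a common medium with more frequent checks. Then we can test the leading explanation across several independent fields of each type.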